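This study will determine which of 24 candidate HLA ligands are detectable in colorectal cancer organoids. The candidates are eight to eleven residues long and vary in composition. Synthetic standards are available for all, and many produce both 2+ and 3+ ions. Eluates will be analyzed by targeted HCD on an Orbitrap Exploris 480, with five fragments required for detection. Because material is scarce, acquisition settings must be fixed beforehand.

Precursors whose charge exceeds their total of Arg, Lys and His will be optimized first. Short 3+ ions in this class will receive a provisional NCE of 16, about half the default, while precursors outside the class will receive 28. Two charge states of one peptide may therefore differ by ten units or so, a weakly established gap that we will measure individually. We will not raise estimates to satisfy the detection rule or deplete the precursor, since a surplus proton can yield several abundant, specific fragments at low energy.

Standards will be infused in pools without shared isolation windows. Each precursor will receive five scans at every even NCE from 4 to 42, in randomized order, because starting at 20 could miss the maximum. Precursor-derived ions and fragments below three residues will be excluded. We will adopt the energy maximizing the fifth-ranked fragment's mean absolute intensity, provided that signal declines on either side.

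A clear benefit will mean at least 1.5 times the intensity at NCE 30, with one-sided Welch's p below 0.05. LC-MS will confirm dominant charge states and supply reference spectra.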